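Seven conserved genes are all that standard typing reads in Staphylococcus aureus. Mice can arrive from a supplier carrying bacteria that match an experimental strain at every one. Cultures then seem to confirm colonisation even where the inoculum has vanished. In general, an identifier shared with another occupant cannot show that the intended occupant is present.

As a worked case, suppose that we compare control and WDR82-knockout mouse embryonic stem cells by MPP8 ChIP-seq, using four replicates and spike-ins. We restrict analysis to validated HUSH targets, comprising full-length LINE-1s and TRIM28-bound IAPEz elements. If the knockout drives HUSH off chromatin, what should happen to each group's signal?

The design recognises a complex by one part, so any other occupant using that part will enter the total and may conceal a departure. MPP8 is the sequence type, HUSH the inoculum, and TRIM28 complexes the residents. Expect MPP8 to fall at LINE-1s but rise at IAPEz, a direction known from observation and not deducible from the analogy. HUSH would wrongly appear to move between families.

Mice with residents can be excluded, but choosing validated targets does not exclude HUSH-independent MPP8, because both complexes occupy the same elements. Measure the defining subunit, TASOR, in both genotypes, preferably by endogenous tagging. Compute log2(knockout/control) for each protein, stratified by repeat family and TRIM28 binding. Falling TASOR at IAPEz means HUSH loss, whatever MPP8 does.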